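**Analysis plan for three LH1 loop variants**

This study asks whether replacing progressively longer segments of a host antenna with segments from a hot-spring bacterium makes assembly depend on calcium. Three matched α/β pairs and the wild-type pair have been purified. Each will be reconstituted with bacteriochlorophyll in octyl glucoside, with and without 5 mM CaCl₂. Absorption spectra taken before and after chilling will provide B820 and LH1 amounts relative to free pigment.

The primary comparison will use 50 mM Tris, pH 8.5, without added salt, keeping calcium-free ionic strength near 0.02 M (I = ½Σcz², for molarity c and charge z). Marginal variants can stop assembling without calcium around 0.06 M, making a helpful ion appear essential. We therefore exclude standard phosphate (about 0.12 M) and will not treat assembly of the salt-tolerant wild type as buffer validation. Because these limits are tentative, each variant will also undergo a salt series. We will report fold enhancement, or nondetection without calcium, alongside ionic strength.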